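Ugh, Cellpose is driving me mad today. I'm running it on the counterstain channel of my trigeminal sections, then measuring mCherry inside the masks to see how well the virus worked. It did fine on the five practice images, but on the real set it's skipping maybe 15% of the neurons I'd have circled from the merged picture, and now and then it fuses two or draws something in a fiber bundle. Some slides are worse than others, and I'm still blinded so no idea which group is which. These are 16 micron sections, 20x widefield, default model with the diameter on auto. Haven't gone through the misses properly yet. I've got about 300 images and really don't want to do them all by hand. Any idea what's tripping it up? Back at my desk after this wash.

My first bet is the auto diameter. Trigeminal neurons vary a lot in size, and one estimate per image can drop the largest or smallest and shift between slides. Overlay the masks on the counterstain alone for ten good and bad images, and look at about 50 misses.

1. If the misses are mostly large or small, fix the diameter at a typical measured soma width in pixels (25 microns divided by your pixel size is a reasonable start). Try about 30% either side. Too large a value also encourages fusions.
2. If they're faint but visible, suspect uneven staining, haze or bright debris skewing normalization. Lower cellprob_threshold from 0 to -1 or -2, and try raising flow_threshold from 0.4 to 0.6. Both can add junk in the fibers. Reimage or restain really poor slides.
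3. If they're only obvious in the merge, mCherry is helping you find them, so your own count favors positive cells. Judge Cellpose against the counterstain alone, but check for very bright neurons that are blank beside well-stained neighbors. Heavy AAV-GFP expression may wipe out Nissl staining, and mCherry might too. If your counterstain is Nissl and you see this, tuning won't help and you'll understate transduction. Add those with a clear nucleus to both the positive and total counts, report the percentage with and without them, and check for satellite cell nodules marking lost neurons.
4. If they're little caps without a nucleus, they're grazing cuts and fine to exclude under a consistent rule.

If half an hour of tuning doesn't do it, fine-tune the model in the GUI. Correct the masks on 10 to 20 varied crops, including bad slides, touching neurons and fiber bundles. Outline every neuron in each crop, because anything unmarked is learned as background. That's also the best fix for fusions, while a size filter or a region drawn around the neuron clusters removes most fiber junk.

Check against five to ten fresh, hand-marked images, comparing percent mCherry positive as well as misses. Random misses barely affect that percentage, but ones that depend on size or expression can bias it. Then freeze the settings, run all 300, and compare error rates between groups after unblinding. If it still struggles, hand-count a systematic random sample of sections per animal.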